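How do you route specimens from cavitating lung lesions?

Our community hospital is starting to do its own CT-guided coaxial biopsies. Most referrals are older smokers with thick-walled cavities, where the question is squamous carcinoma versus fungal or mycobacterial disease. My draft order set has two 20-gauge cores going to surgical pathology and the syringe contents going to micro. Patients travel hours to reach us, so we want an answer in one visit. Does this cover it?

**Best answer:** Nearly, but split the syringe so that pathology can make a cell block. Cores from these lesions may crumble or show only inflamed wall, and your draft has no backup for finding cancer. A block cannot replace cores, but their blind spots differ enough that together they may leave about half as many cancers undiagnosed.

Once the cores are in 10% formalin, with organism stains requested, pull on a 10 mL syringe attached straight to the introducer, then withdraw. Sample the wall, because necrotic contents obscure malignant cells. Send unfixed portions for mycobacterial and fungal culture and TB PCR, plus anaerobic culture if an abscess is possible. Whatever is left goes into formalin for embedding. Have both labs name their minimum volumes, and make the block a default order.

A malignant reading on either specimen is a positive result. Growing Aspergillus does not clear a worrying cavity.

The supporting data are modest and mostly concern solid lesions, so audit your own gain as block-only cancers divided by all cancers eventually confirmed.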